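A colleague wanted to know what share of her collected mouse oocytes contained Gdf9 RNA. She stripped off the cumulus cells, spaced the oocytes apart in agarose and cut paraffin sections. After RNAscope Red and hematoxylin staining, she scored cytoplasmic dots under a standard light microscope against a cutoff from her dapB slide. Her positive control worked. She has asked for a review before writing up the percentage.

Her scoring is sound. This stain can give false negatives where small cells with scant cytoplasm are pressed together and their blue nuclei conceal the dots. Such tissue should also be viewed by the chromogen's own fluorescence. Her oocytes, however, are very large, separated and free of surrounding cells, which leaves their cytoplasm in plain view.

She can report the number above her cutoff divided by the number scored, and show representative images beside both controls. No further imaging is needed for that result.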